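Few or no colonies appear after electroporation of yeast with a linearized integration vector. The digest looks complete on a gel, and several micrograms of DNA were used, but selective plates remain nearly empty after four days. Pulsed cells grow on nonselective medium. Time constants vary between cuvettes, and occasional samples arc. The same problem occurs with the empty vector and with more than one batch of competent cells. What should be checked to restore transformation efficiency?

Check the DNA for salt first. Arcing and variable time constants suggest conductive samples, and several micrograms of digest can carry considerable buffer. Pulse cells with and without DNA: a shorter time constant with DNA implicates the preparation, while poor pulses in both implicate the cells or cuvettes.

1. Desalt the DNA. Column purify it, elute in water, confirm recovery, and add 1 to 5 µg in no more than 5 µL per 80 µL of cells.
2. Wash the cells thoroughly. Harvest in log phase, wash twice in ice-cold water and twice in 1 M sorbitol, and use them fresh.
3. Check the pulse. Use new, chilled, dry 2 mm cuvettes without bubbles. At 1.5 kV, 25 µF and 200 ohms, expect about 4.5 to 5 ms.
4. Allow recovery. Add cold sorbitol immediately. For antibiotic selection, add an equal volume of YPD and incubate for 2 to 3 hours at 30 °C.

If pulses normalize but colonies remain scarce, streak a strain carrying the marker to test the plates, and confirm that the enzyme cuts within the targeting homology or releases the intact cassette.

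For a further boost, often tenfold or more, pretreat cells for 30 minutes at room temperature in 100 mM lithium acetate, 10 mM DTT, 0.6 M sorbitol and 10 mM Tris, pH 7.5, before washing.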